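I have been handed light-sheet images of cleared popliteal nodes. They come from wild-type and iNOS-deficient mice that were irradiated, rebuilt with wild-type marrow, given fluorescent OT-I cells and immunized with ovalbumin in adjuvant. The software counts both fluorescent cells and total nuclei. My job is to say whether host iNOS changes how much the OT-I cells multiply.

First I must check that each chimera's nodes swelled, dividing its geometric mean nuclear count by that of matching unimmunized chimeras. I need the same ratios and OT-I counts from unirradiated mice of both genotypes. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes even though intact knockouts trap normally. Fewer precursors would gather, so losing a brake could look like losing a stimulus. Evidence for this is thin, so I'll let my controls decide. If swelling is comparable, I can discuss expansion. Otherwise, I'll report the host contribution as unresolved.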